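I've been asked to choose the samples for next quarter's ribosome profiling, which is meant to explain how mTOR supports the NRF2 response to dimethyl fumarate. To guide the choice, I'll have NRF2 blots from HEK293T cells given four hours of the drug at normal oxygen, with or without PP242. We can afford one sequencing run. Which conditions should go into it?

The natural first move is to sequence PP242 against vehicle if the NRF2 band drops. But that could spend our budget on the wrong mechanism. PP242 stops drug-induced NRF2 buildup in this line, while Torin1, rapamycin, and serum and amino acid withdrawal leave it standing. An off-target action is the best guess, though deeper mTORC1 suppression isn't excluded. Findings vary among labs, so I need to see what our stock does.

I'll run those four treatments and vehicle, each with and without dimethyl fumarate, in independent repeats. Induction will be loading-normalized NRF2 with drug minus without, compared against vehicle.

Torin1 deserves most of my effort, as it also inhibits the active site. Starting at 250 nM, I'll titrate until it suppresses phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 at least as well as PP242, and include doses severalfold past band disappearance.

If only PP242 blocks induction, I'll recommend reframing the project. I'll book sequencing for an mTOR mechanism once PP242, Torin1 and genetic loss of mTOR signaling all block it.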